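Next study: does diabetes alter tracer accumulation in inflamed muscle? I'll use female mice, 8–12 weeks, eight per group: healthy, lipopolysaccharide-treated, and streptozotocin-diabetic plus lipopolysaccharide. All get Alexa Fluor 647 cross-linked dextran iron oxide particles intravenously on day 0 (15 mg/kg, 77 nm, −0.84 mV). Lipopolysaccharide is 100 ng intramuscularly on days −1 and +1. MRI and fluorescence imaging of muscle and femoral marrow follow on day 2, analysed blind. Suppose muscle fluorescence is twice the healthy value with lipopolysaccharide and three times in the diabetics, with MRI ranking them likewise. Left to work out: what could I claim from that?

Provided the differences stand clear of animal scatter, I could claim that lipopolysaccharide treatment increases muscle tracer accumulation, and that streptozotocin-diabetic mice accumulate more still, with about 50% more fluorescence than non-diabetic mice given the same challenge. MRI supports that ranking by sensing the iron core independently of the dye.

Could the particles themselves mobilise monocytes and neutrophils? All three groups receive the same dose, so any common stimulation is already in the healthy reference. To create this pattern, it would have to be large and differ between groups. Near-neutral, dextran-coated particles should be a weak stimulus beside two injections of endotoxin directly into the muscle, so this does not change my reading.

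I will report relative signals of 1, 2 and 3 as tracer accumulation on day 2, which includes both cell-associated particles and any that entered through leaky vessels. The answer to the study question would be yes: in this model, diabetes increases accumulation in inflamed muscle.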